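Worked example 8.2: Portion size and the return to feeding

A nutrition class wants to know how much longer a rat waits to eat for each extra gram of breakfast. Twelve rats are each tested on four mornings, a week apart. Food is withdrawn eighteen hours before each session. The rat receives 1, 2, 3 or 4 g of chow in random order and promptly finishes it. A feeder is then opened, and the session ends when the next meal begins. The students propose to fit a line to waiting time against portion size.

Fullness after a meal consists of the food just eaten plus whatever remains from earlier meals. When animals feed freely, that remainder varies, and meal size represents fullness badly. The analyst must then reconstruct gut contents with a square-root emptying model before relating them to the following interval.

Here, each portion follows eighteen hours without food, and each session supplies only one interval. The remainder is effectively zero, so the portion already gives the fullness. The students' proposal is correct, and no emptying constant is needed.

Fit waiting time = a + b × portion, allowing for repeated tests with `wait ~ portion + (1 | rat)`. The slope b answers the question in minutes per extra gram and should be reported with its confidence interval. The intercept a estimates baseline waiting time, although zero grams lies outside the tested range. Plot the mean wait at each portion to check that a straight line is reasonable. The result describes fasted rats and should not be assumed to hold during free feeding.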